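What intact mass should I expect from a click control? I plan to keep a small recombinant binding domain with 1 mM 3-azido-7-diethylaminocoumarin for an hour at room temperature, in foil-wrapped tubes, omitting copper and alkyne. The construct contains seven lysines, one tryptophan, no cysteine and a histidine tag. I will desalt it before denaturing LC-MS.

Best answer: Most people would worry about light activating the azide, but your foil deals with that.

You are also leaving a concentrated reagent with a molecule it is supposed to ignore. That can generate unexpected forms whenever the molecule offers a susceptible group. For aryl-type azides, an unusually reactive thiol is such a group. Millimolar azidocoumarin can modify one within an hour, producing a sulfenamide at the azide's mass minus N₂, along with a sulfur-loss peak at −32 Da.

This reaction needs a free thiol, however, and a construct without cysteine has none. Expect the ordinary mass of your unmodified domain, calculated with its tag, and process the spectrum as you normally would.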